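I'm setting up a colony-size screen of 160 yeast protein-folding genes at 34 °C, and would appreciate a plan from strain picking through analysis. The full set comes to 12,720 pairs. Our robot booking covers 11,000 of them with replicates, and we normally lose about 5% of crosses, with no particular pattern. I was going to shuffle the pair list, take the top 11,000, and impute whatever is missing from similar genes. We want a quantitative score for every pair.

Your shuffled list is a good design. It would be doubtful if half or more of the map were going unmeasured. Two of N genes share about Nf² partners at coverage f, so sparse scattering probably makes similar genes hard to identify, and a random panel crossed against all genes can do better. You expect 10,450 scores, or 82% coverage, well above the approximate 60% guideline for scattering.

1. Run the 11,000 random pairs as intended. After quality filtering, confirm that losses are close to your usual rate.
2. Lock away about 500 randomly chosen scores for validation. Keep them out of all distances, features and fitting, or accuracy will look better than it is. You will still have 78% coverage, with nearly 100 shared partners per comparison.
3. Order each gene's neighbors by Euclidean distance across the partners measured for both. Adjust for the number of partners, for example by averaging the squared differences before taking the root.
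4. Describe each pair A–B with 35 numbers. Five are A's scores with the closest neighbors of B that were measured against A. Five are B's scores with the closest neighbors of A that were measured against B. The other 25 are scores between A's neighbors and B's neighbors, going further down both lists wherever a value is missing.
5. Train a linear regression on those features using the measured pairs, and apply it to the gaps. This generally works better than averaging the neighbors.
6. Predict the locked scores and calculate the correlation with their measurements. Examine positive interactions on their own too, as they are usually much harder to recover than negative ones.

Adding network or genomic features is likely to bring only a small gain with so little missing. Labs have not all reached the same conclusions about design, so verify the choice if you have a comparable dense map, by hiding entries repeatedly under each layout at your coverage.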